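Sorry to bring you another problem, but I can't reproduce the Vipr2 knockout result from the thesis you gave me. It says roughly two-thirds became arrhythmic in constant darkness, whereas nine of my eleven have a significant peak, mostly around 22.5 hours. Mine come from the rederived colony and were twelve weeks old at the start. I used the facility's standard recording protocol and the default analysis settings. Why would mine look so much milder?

My best bet is that you and the thesis are using different definitions of rhythmic. A period near 22.5 hours is typical of Vipr2 knockouts that retain a rhythm, so your peaks are probably real. But default periodogram thresholds are permissive, and a fragmented record that someone would call arrhythmic by eye can still cross the line. Including the first days of darkness also helps mice whose rhythms later fade.

The next candidate is the recording setup. Check whether the facility standard uses running wheels and whether the thesis did. Running feeds back on the clock, and scheduled wheel access is known to improve rhythms in these knockouts, so wheels and motion sensors need not give the same proportion. Third is the colony, since rederivation can narrow or change the genetic background of an already variable phenotype. Twelve weeks is an ordinary age, and matters mainly if the thesis mice were much older.

The quickest test is to run the thesis's raw files through your settings. If most become rhythmic, the difference is scoring. Without those files, apply the thesis's criteria to your records, matching the days, bin size, period range and threshold, and have someone score both sets of actograms blind. If it gives no criteria, try the last ten days of darkness with six-minute bins at p < 0.001.

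If yours still look stronger, re-entrain them for two weeks and repeat three weeks of darkness with the thesis's housing and sensors. Should the difference survive that, confirm genotypes from fresh tissue and ask which strain was used for rederivation.

Either way, report each mouse's peak height above threshold alongside wild-type controls. Proportions from eleven mice are imprecise, and nine weak, short-period rhythms would still be a clear Vipr2 phenotype.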